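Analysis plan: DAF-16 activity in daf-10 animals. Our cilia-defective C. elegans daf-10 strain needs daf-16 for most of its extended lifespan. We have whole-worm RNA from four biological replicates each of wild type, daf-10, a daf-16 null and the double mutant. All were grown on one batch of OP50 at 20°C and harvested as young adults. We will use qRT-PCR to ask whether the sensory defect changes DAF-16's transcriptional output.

The primary readout will be the DAF-16-repressed genes dod-24, dod-17 and C32H11.4, which should fall roughly two- to fivefold. Because sod-3 and mtl-1 can stay flat in daf-10 adults, requiring their induction risks a false negative.

We will normalize to three reference genes and average −ΔΔCt separately for repressed and induced targets. These genes have other regulators, so a change will count as DAF-16-dependent only if it shrinks in the double mutant versus the daf-16 null, with a significant interaction in a two-way ANOVA on ΔCt. Prior support comes mainly from one allele at one age.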